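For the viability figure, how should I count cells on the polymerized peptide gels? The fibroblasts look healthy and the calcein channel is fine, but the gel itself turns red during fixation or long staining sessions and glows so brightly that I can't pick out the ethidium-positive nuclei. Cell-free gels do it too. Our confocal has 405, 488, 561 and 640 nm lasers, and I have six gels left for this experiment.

I'd replace ethidium with a far-red dead-cell stain on the 640 nm laser and image live, without fixing. Your gel is almost certainly switching to red-phase polydiacetylene, which fluoresces right over ethidium but is much less excited at 640 nm.

Use calcein AM at your usual concentration, DRAQ7 at about 3 µM and Hoechst 33342 at 1 to 5 µg/mL for 15 to 20 minutes. Stain one gel at a time and image immediately, sequentially, collecting above about 680 nm for DRAQ7. Take z-stacks from five or so preselected fields per gel, and report calcein-positive, DRAQ7-negative cells as a percentage of all nuclei, with each gel as one replicate.

Before using any of the six, check background in all three channels on a cell-free gel that has turned red. Confirm the dead stain with ethanol-killed cells on a coverslip, since ethanol would redden the gel too. Then try one real gel before committing the rest.

If far-red background is still high, or you can't get the dye, use just Hoechst and calcein, scoring nuclei without calcein as dead. Should you need to fix, apply a fixable far-red amine-reactive viability dye first, checking that it doesn't label the peptide gel too strongly. Wash gently either way, because dead cells detach and inflate the apparent viability.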